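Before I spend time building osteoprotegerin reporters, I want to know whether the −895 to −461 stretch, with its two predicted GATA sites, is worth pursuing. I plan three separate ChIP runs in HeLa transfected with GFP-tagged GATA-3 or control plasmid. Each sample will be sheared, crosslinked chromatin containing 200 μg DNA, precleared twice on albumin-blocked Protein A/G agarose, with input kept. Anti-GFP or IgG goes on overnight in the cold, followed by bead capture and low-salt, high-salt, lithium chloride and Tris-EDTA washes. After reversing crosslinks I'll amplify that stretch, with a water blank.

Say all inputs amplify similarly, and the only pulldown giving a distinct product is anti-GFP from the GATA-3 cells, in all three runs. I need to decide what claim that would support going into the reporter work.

That result would support the claim that overexpressed GFP-GATA-3 associates with chromatin at or near −895 to −461 in HeLa, which is enough to justify building the reporters.

Similar inputs argue against unequal starting material. The negative IgG lanes argue against sticking to beads or antibody, and the negative anti-GFP lane from control cells shows that recovery depends on the fusion protein. Three matching runs with clean blanks make a PCR accident unlikely.

Could abundant GATA-3 simply bring down any DNA? Incidental crosslinking would have to give a distinct band every time. That is possible, especially at high cycle numbers, so claiming preferential binding would require comparison with a GATA-free region in the same eluates. It doesn't change this decision, though. GATA-3 is sequence-selective, I chose the stretch beforehand for its motifs, and mutating them will directly test whether they matter.

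Sheared fragments are too long to resolve the two sites, and occupancy doesn't establish regulation. I'll therefore build the wild-type reporter, both single mutants and the double mutant, and test each with and without GATA-3.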